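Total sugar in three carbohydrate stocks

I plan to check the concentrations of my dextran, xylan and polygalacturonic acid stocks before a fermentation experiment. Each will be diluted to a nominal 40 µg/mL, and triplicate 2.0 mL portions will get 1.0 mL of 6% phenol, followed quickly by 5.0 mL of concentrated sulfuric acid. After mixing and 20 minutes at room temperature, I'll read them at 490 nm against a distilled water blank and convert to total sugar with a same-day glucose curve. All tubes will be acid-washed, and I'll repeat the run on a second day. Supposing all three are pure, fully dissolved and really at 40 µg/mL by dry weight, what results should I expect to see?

Consider what each polymer meets when the acid goes in. Within seconds the mixture becomes very hot, the chains begin to hydrolyse, and the released sugars dehydrate to furans that couple with phenol. As the tube cools, conversion slows, so your reading reflects how much colour each sugar managed to form during that hot spell.

Dextran becomes glucose and follows the same chemistry as your standard. Each 162 units of residue mass gains water to become 180, so it yields about 11% more glucose than its dry weight.

Xylan becomes xylose, which readily forms furfural. Its colour peaks nearer 480 nm, so you read it slightly off the maximum, but pentoses colour strongly and can still exceed glucose at 490 nm. It also gains about 14% on hydrolysis.

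Polygalacturonic acid resists hydrolysis more, and its uronic acid residues form colour much less efficiently. That difference is likely to be tens of percent, well beyond pipetting error, and it will recur on the second day. By comparison, reagent colour missed by the water blank is small and is absorbed by the curve's fitted intercept.

You should therefore expect three different results from three correct stocks. As rough estimates, dextran should read 40–45 µg/mL, polygalacturonic acid distinctly low at perhaps 15–28, and xylan probably above nominal at perhaps 45–65, though its response is particularly dependent on conditions. These are glucose equivalents, so don't adjust the stocks to them. Calibrate with glucose, xylose and galacturonic acid respectively for dextran, xylan and polygalacturonic acid, then multiply by 0.90, 0.88 and 0.91 to obtain polymer mass, using anhydrous standard weights.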